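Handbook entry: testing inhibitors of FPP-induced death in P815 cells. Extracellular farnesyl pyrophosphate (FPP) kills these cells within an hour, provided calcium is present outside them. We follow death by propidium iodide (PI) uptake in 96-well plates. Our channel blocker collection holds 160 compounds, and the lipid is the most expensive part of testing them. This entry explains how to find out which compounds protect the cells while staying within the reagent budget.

FPP can precipitate in buffers containing calcium, so the PI signal in such buffers probably reflects only part of the lipid added. We therefore give cells FPP first and calcium last. Expect to need about 9–12 µg/mL this way, against 30–60 µg/mL in Tyrode's buffer.

1. Wash cells twice in calcium-free PBS and resuspend in 0.9% NaCl with 2.5 µg/mL PI. The suspension must lack calcium, because even a calcium-free FPP stock can precipitate in the well. Keep potassium low, since high levels delay or block death.
2. Plate 100,000 cells in 80 µL and allow compounds 20–30 minutes to act. Record a baseline near 531 nm excitation and 632 nm emission.
3. Mix in 20 µL of 5× FPP in saline. Start with final doses of 6, 9, 12, 18 and 30 µg/mL, because the response is steep.
4. Wait 10 minutes, so that cells meet the lipid without calcium. Fluorescence should stay flat.
5. Mix in 2 µL of 100 mM CaCl₂ to give about 2 mM. This starts the killing, so keep the delay identical across wells.
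6. Read immediately and every 30 seconds for 60 minutes, since low doses may take most of that hour. Divide each trace by its baseline to correct for starting differences.
7. Screen at the lowest reproducible dose, probably 12–30 µg/mL. Include FPP-only and calcium-only wells, which should stay flat, and 100 µM triphenylphosphine oxide as a protective control.
8. Inspect wells microscopically for precipitate and check hits for calcium chelation, since either could mimic protection.

Precipitation and addition order are likely but unproven explanations for the saving, because saline and Tyrode's differ in other ingredients too. Compare both orders in one buffer during your pilot. For questions about potency in tissue, include calcium throughout.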